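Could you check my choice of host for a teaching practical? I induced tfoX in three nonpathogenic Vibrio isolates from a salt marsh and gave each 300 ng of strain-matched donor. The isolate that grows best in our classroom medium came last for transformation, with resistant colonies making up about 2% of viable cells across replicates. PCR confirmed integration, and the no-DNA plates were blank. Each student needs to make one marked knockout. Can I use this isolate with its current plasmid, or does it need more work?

Use it with the tfoX plasmid you have. When an isolate gives only rare transformants after induction, the second competence regulator, QstR, may be in short supply, and expressing both regulators is worth trying. Your isolate transforms at about one cell in fifty, however, so it is a strong transformer despite finishing last. Extra QstR would probably add little. Keep your induction conditions and donor amount, have the students plate dilutions that give separate colonies, include a no-DNA control, and confirm each knockout by PCR.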